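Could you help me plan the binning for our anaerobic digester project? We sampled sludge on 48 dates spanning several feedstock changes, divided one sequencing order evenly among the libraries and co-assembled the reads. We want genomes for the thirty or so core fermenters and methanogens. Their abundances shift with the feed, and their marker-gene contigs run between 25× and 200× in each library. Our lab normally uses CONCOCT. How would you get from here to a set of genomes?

Coverage is estimated from a count of randomly sampled reads, so its relative noise grows as the count shrinks. That matters when a fixed budget leaves many samples at 1–2× each. Noise and pseudocounts then distort the log profiles that CONCOCT clusters, and you would want fewer, deeper samples or a multinomial model of the raw counts.

Your targets have at least 25× in every library. With 150-base reads, even a 1 kb contig collects around 170 reads per sample, so the pseudocount is negligible. Use CONCOCT as usual, with all 48 dates.

1. Keep contigs longer than about 1 kb, and cut the long ones into 10 kb pieces, as in the standard workflow.
2. Map each library separately to the original co-assembly, then sort and index the alignments.
3. Build a coverage table with one row per piece and one column per date. Do not merge the columns, because the responses to feed changes help tell genomes apart.
4. Run CONCOCT on that table and the matching sequences.
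5. Merge the assignments of the pieces back onto the original contigs, and export each bin.
6. Estimate completeness and contamination with single-copy genes, using archaeal markers for the methanogens.
7. Check that the contigs within each bin agree taxonomically wherever references exist.
8. Inspect bins with duplicated markers, and refine them where composition or coverage shows distinct groups. Close strains, or organisms that rise and fall together, may stay mixed even at your depth.

Reports on how sample number and depth affect binning are mixed, so let those quality checks decide which genomes you accept. For a direct test, simulate a comparable community at your depths and score the bins for precision, recall and adjusted Rand index. If you later pursue rare organisms, look at their coverage per library first.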